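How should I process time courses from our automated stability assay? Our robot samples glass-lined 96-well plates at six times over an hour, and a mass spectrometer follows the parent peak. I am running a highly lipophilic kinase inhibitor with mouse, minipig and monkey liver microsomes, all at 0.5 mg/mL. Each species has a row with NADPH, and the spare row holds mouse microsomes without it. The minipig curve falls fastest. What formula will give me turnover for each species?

The usual spreadsheet corrects every curve against the spare row, but that assumes all three preparations lose drug equally when no metabolism occurs. For hydrophobic compounds, those losses can be tens of percentage points apart, even with glass and identical protein concentrations. Your whole minipig signal could be background. Six time points do not help, because non-metabolic loss can also grow with time.

Only the mouse data can be corrected. For minipig and monkey, list parent recovery and mark metabolism as undetermined, with no tentative half-lives.

Reprogram the plate to give each species replicate wells with and without NADPH, and add microsome-free wells. Compare time-zero concentrations with what the robot dispensed. At each time, use wells of the same species to compute:

Percent depletion = 100 × (parent without NADPH − parent with NADPH) / starting parent.

If background or noise rivals that difference, quantify metabolites against authentic standards, comparing rates only while product rises linearly. Evidence on how widely backgrounds vary is limited, but the paired wells will show you for your compound.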